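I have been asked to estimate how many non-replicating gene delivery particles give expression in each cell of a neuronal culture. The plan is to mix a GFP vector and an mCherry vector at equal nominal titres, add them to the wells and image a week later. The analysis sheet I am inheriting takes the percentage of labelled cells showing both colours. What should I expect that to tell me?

I should expect a lower bound from that sheet. If particles act independently, any imbalance between colours makes double-labelled cells rarer, which looks like fewer particles per cell.

Will my colours be unbalanced? I don't know. Linked plant DNA virus replicons delivered by Agrobacterium can be skewed enough to roughly halve the estimate, but that gives me no size for neurons. Matching nominal titres doesn't guarantee matching contributions, so I'll measure the share.

I need single-colour wells for thresholds, then separate counts of green-only (G), red-only (R) and double-labelled (B) cells. Under a Poisson model, the green mean is ln(1 + B/R) and the red mean is ln(1 + B/G). Adding them gives effective particles per cell, and green's portion of that total is its share. I have no known particle number to validate this against, so I'll call it a model estimate.

If G and R are similar, I expect agreement with the equal-share formula, 4 artanh(B/(G + R + B)). Otherwise, that formula will read low. I'll add the extra columns before imaging and report both total and share.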